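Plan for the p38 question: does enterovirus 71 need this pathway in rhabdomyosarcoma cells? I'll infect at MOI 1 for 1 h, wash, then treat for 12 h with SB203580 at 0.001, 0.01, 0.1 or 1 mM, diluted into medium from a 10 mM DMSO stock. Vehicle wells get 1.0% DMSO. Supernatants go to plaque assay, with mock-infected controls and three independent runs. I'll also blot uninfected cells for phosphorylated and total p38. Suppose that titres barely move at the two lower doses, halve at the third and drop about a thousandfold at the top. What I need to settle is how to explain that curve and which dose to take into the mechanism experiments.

SB203580 competes with ATP at p38 alpha and beta and normally blocks their activity in cells at about 1 to 10 µM. At tens of micromolar it increasingly inhibits other kinases. From a 10 mM stock, my four doses also carry 0.01%, 0.1%, 1% and 10% DMSO, so the 1% vehicle matches only the third.

Twelve hours in 10% DMSO will badly damage or kill these cells, and 1 mM drug may precipitate as well. Damaged cells make little virus, so the thousandfold drop is most likely toxicity and says nothing about p38. The halving at 100 µM has a matched vehicle, but it is close to plaque assay scatter and occurs at a nonselective concentration. The informative doses are 1 and 10 µM, where titres barely move. Provided p38 was inhibited, that suggests the virus needs little of its activity under these conditions.

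My planned blot cannot confirm inhibition, because p38 can still be phosphorylated with the drug bound. I should measure downstream phosphorylation of MK2 or HSP27 in infected cells.

No dose yet justifies mechanism experiments. I will repeat at 1, 3 and 10 µM with 0.1% DMSO throughout and parallel viability readings, adding a 10% DMSO-only well to check the top-dose explanation. If HSP27 phosphorylation is blocked and titres hold, the pathway is largely dispensable here.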